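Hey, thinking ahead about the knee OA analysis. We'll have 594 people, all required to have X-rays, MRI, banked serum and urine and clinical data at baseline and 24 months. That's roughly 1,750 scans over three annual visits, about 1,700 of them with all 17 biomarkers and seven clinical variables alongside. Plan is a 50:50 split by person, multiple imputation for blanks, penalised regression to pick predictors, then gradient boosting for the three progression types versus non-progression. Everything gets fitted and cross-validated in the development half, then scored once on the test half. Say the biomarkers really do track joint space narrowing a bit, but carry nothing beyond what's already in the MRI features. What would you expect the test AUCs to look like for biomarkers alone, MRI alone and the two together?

I'd expect biomarkers alone to be modestly above chance, perhaps 0.55 to 0.65 as a rough guess, MRI higher, and the combination essentially level with MRI. Redundant markers can predict on their own, but give the boosting nothing new once MRI is included. Combining them could even cost a little through added noise, and the interval on that difference should span zero.

Imputation could blur the comparison if much of the data were filled in, but only about 50 of 1,750 records are incomplete, around 3%, and you're fitting it within the development half. That's too little to change the ordering. With about 297 test participants, read gaps of 0.01 or 0.02 as ties.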